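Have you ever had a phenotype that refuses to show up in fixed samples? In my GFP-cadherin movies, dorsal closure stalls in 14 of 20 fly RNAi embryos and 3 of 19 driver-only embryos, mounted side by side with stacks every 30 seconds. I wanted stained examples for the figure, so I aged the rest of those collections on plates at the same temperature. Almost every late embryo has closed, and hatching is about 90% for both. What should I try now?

Test whether the imaging causes the stall. With 90% hatching, your RNAi embryos probably close unless stressed, most likely by light, otherwise by hypoxia or compression. Side-by-side controls don't exclude this, because the knockdown may make embryos sensitive to conditions that most controls tolerate.

1. Mount both genotypes as usual, image half of each, and leave half unilluminated until a final look. Keep plate siblings too, and score all groups at the same age.
2. If only imaged embryos stall, reduce laser power and take fewer planes every two to three minutes.
3. If unilluminated ones stall too, use halocarbon oil on a gas-permeable membrane, with coverslip spacers.
4. Fix tightly timed collections at stages 13 to 15, since late embryos would hide a delay.

If you select embryos by marker for movies, select the plate embryos identically. For the figure, you can recover, fix and hand-devitellinize stalled embryos, but describe the defect as conditional on imaging.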